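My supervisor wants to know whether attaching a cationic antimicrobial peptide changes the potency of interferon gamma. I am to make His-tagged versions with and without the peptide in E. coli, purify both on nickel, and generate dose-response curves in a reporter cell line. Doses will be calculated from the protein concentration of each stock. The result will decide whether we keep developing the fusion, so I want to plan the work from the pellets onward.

I should give the lysates an overnight sarkosyl treatment before clarifying them. A cationic fusion can be soluble and still bind nickel so poorly that its eluate is mainly other proteins. If I dosed that by total protein, the cells would get less fusion than I thought, and I might blame the peptide for weak potency. Sarkosyl improves capture, yield and purity for interferon gamma fusions. I will process both proteins identically so that handling does not differ between them.

First, I will lyse each pellet in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. For every 18 mL of crude lysate I will add 2 mL of 2% sarkosyl, giving 0.2%. Both tubes then get 15–18 hours of gentle mixing at room temperature. I have no good basis for trusting a quicker or chilled version, so I will protect that time.

Next I will clarify, load onto separate columns with spare capacity, and wash. Elution will use a gradient reaching 500 mM imidazole with 0.2% sarkosyl throughout. I will dialyze the pools against 166 mM sodium bicarbonate pH 8.0 with 333 mM NaCl, check purity, clipping and aggregation, and only then set the concentrations.

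Two things remain open for my proteins. Dialysis may not strip all the detergent from the cationic one, and it is not established that interferon activity survives the treatment. I will therefore measure residual sarkosyl, watch cell viability, and assay both stocks beside a commercial interferon gamma standard. If the fusion alone looks weak, I will need to rule out a treatment effect before blaming the peptide. Should sarkosyl inactivate either protein irreversibly, I will try sodium deoxycholate for both.

I will begin with overnight sarkosyl and base the potency comparison on the clean, dialyzed stocks.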